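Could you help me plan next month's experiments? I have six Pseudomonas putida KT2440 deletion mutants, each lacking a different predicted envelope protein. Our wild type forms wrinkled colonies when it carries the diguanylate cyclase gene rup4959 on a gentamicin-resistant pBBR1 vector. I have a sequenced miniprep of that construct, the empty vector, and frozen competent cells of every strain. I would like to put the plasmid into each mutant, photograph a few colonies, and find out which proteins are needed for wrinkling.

Leave the competent cells in the freezer and deliver the plasmid by triparental mating. Electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, whereas conjugation did not. A damaged copy can still confer resistance and pass colony PCR without making active cyclase, so a dispensable protein could look essential for wrinkling. Your miniprep sequence cannot reveal changes that happen during delivery.

1. Grow each recipient overnight at 30°C. Grow an E. coli donor carrying your construct and a pRK600 helper at 37°C, using the appropriate antibiotics throughout. Include wild-type and empty-vector matings.
2. Combine about 0.75 mL each of recipient, donor and helper. Pellet, rinse and resuspend in 50 µL LB.
3. Spot onto a 0.45 µm filter on nonselective LB agar and leave overnight at 30°C.
4. Resuspend in 10 mL M9 buffer. Plate serial dilutions on LB with gentamicin (50–100 µg/mL) and nitrofurantoin (100 µg/mL), which eliminates E. coli. Chloramphenicol would spare the helper. Confirm that no parent grows alone.
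5. Streak at least 50 exconjugants per strain on selective LB. Examine them under a stereomicroscope after 48 hours at 30°C, because wrinkles appear late.
6. Record the proportion of each morphology and keep every type. A few colonies could hide a mixed population.

For any smooth mutant, recover the plasmid and compare it with your original by restriction digestion or whole-plasmid sequencing. Then grow the strain without gentamicin, find sensitive colonies and confirm plasmid loss by extraction. Mate the construct in again and score another 50. Uniform wrinkling suggests that the first plasmid was faulty. Continued smoothness points to the chromosome, and you should complement the deletion before crediting that gene.

The rearrangement evidence is qualitative and comes from one laboratory, so the frequency is unknown. Your plasmid comparisons will show whether your own clones are affected.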